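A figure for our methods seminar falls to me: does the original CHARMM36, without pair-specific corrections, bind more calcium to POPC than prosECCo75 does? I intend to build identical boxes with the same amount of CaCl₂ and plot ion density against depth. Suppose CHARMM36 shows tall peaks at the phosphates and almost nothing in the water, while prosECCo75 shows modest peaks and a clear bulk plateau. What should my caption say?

It should say that uncorrected CHARMM36 binds more calcium.

I'd distrust an overlay if I were comparing CHARMM36-NBFIX with prosECCo75. Those two have similar profiles on POPC despite much weaker binding in NBFIX, and I'd need direct contact counts to separate them. My CHARMM36 has no NBFIX terms, though, and the contrast I'm supposing is plain to see. Both boxes contain the same amount of calcium. In one, nearly all of it sits at the phosphates, and in the other a good share stays in solution. Counting contacts would put a number on that gap without changing the ranking.

So I'll make the ordinary figure. I'll discard equilibration, centre the bilayers, use the same bins and axes, and mark the phosphate position. Uncorrected CHARMM36 holds calcium for microseconds, which would make a precise equilibrium constant hard to obtain, but the seminar only needs the direction of the difference.

I'll show the overlay and point to the phosphate peaks and the emptied water as the evidence for stronger binding.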